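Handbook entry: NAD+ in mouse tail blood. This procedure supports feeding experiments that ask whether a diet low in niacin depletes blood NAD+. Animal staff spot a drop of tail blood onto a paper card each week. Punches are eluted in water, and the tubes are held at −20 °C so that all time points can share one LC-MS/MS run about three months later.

1. Use guanidinium-coated cards, refrigerate them and extract promptly. Plain paper can lose over a third of its NAD+ in two days on the bench. The coating also prevents a later rise in the eluate.
2. Elute in water containing labelled internal standard, then **add 200 µL of acetonitrile per 100 µL before freezing**, giving 67%. In water alone, NAD+ can climb roughly 1.5- to 2.7-fold even at −20 °C, probably because surviving enzymes make it from related metabolites. A depleted mouse could then look normal.
3. Test cards and extracts separately over your full storage times, using several mice, including depleted ones. Require 100 × stored concentration / initial concentration to lie within 85–115%. The evidence is limited and comes from healthy humans, so mice need their own check.
4. Compare the complete procedure with paired blood extracted immediately, because recovery also affects the result.
5. Never rule out depletion from a high reading in an unvalidated, stored water eluate. Late solvent cannot reverse the gain, which varies too much to divide out. Resample, or extract spare spots whose storage you have validated.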